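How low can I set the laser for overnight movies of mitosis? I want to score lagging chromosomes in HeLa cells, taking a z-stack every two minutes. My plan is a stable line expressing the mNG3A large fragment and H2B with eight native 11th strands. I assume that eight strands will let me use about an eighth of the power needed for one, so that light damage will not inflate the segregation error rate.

You cannot get the laser setting from the strand count. Native mNG3A repeats add very little on H2B in HeLa: four give roughly 1.3 times the light of one. Cutting the power as you propose risks losing small laggards in the noise and underestimating your error rate.

Fix the tag first. Cut the Asp-Met-Met tail (residues 14–16) off all eight repeats and put one or two aspartates in its place. Try each ending with phenylalanine and with tyrosine at position 12. Image these as full eight-copy fusions next to your original construct, and rank them by green signal relative to a co-expressed reference fluorophore. Reject any that form aggregates in strongly expressing cells, especially as a bright speck could be scored as a chromosome fragment.

The best redesign, stably expressed, is about ninefold brighter than eight native strands. Its emission is unchanged, so keep your filters. Build the line from the brightest aggregate-free variant that beats the original, then use the lowest power at which you can clearly see a lone chromosome.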